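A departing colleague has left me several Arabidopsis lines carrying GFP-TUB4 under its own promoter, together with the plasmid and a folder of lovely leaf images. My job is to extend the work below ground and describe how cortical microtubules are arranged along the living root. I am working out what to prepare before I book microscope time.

Those leaf images tell me little about roots, where the wild-type fusion generally stays in the cytosol. I will take a quick look, but I should budget for rebuilding. Another insertion is unlikely to behave differently, and switching to 35S harms seedling growth and survival.

Fortunately, the plasmid needs just one edit. Changing tubulin's Thr166 to alanine, numbered from its own first methionine, gives strong root labelling. I will check that the plasmid has about 1.5 kb of promoter and GFP upstream of full-length TUB4, then mutate it and transform.

The inherited plants become my controls. Against them I will assess roots from roughly ten new lines, seeking clear fibres with little haze and dividing the fibres crossing a transect by its length. Immunostaining should confirm that the peaks are microtubules.

I also want root elongation, skewing and cell-file twisting to match untransformed plants, since normal growth has only been described qualitatively. I will not draw conclusions about dynamics, NEK6 or tubulin phosphorylation from this altered tubulin alone.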